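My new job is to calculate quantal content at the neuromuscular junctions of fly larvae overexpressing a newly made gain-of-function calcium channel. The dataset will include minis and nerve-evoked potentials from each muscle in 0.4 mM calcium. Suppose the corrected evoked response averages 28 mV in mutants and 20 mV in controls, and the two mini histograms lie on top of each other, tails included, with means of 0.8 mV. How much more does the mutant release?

A hasty answer would get the scope of a known problem wrong, rejecting the mean mini just because this is an overactive calcium channel. I should check whether the reason for that worry is present.

The trouble arises when minis are enlarged. With overexpressed Cacophony carrying S161L, they can remain large even after TTX or calcium removal gets rid of the giant events. They may contain several vesicles, in which case their mean would overstate one quantum and dividing by it would undercount release.

My histograms, however, match across the whole range. There is no shift and no extra tail to inflate the mutant denominator. That overlay is the check I would have made first, and it gives me no reason to book extra recordings in very low calcium.

I'll divide each muscle's evoked response, corrected for nonlinear summation, by its own mean mini and compare genotypes across preparations. These figures give roughly 35 quanta against 25, so I would report about 40% more release using the ordinary ratio.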